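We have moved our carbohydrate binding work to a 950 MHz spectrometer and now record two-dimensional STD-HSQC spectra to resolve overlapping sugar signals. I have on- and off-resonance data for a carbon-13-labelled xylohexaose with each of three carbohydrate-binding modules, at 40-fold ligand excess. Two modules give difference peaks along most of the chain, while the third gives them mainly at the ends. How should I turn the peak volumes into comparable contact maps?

First record the same HSQC of free xylohexaose, matching buffer, field and temperature. Overlay it on each module's off-resonance spectrum and compare the height and proton linewidth of every assigned peak. Inspect unfiltered proton spectra too, since broad signals decay during HSQC transfer delays.

Exchange between free and bound states can broaden a contacting residue until it gives no difference peak, even at your ligand excess. High field increases this risk. Normalizing the survivors could then make central binding look like end binding.

Decide separately for each module:

1. Mark peaks already broad in the free sugar as undetermined.
2. Without marked selective broadening, calculate (I_off − I_on)/I_off and scale the largest value to 100%.
3. If particular peaks broaden severely or vanish only with protein, make no percentage map. Label them probably involved, with unmeasurable STD, and separately mark surviving peaks with clear STD. Both sets probably participate.

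Report "no contact detected" only for sharp residues lacking STD, and compare any affected module qualitatively. Adding more ligand should sharpen the affected peaks, which tests your interpretation.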